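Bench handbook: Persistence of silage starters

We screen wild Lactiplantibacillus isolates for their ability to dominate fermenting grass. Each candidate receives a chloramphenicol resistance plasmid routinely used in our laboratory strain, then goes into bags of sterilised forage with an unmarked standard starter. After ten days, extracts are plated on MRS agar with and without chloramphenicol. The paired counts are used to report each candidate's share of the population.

Resistant colonies represent only cells that still carry the plasmid. Forage supplies no selection, and stability in our laboratory strain does not establish stability in a new isolate.

1. Passage each candidate alone for about 20 drug-free generations, plate without drug, and patch at least 100 colonies onto chloramphenicol. This reveals loss that a growth curve would miss.
2. Include a bag containing only that candidate, and determine its resistant fraction, r, on day ten. Retention in forage may differ from retention in broth.
3. If r is close to 1, accept the ordinary counts. Otherwise, identify sensitive colonies from mixed bags by strain-specific PCR, because patching cannot separate cured candidates from the standard.
4. Without PCR, estimate the candidate as resistant count/r before subtracting it from the total. Uncorrected, half retention makes an even mixture appear to be one part candidate to three parts standard.
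5. Repeat severe cases with a chromosomal marker checked against the parent, since dividing by r is only an approximation.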